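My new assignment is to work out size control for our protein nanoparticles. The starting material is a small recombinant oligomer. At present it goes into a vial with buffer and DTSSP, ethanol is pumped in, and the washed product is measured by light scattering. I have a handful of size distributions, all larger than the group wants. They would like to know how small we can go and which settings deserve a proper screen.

I should make the particles without DTSSP and crosslink them only once they are back in aqueous buffer. Trying to freeze them early with a heavier dose could backfire, since diameter can climb with the amount present during assembly. Bridging between crowded proteins would explain that, although it remains a hypothesis.

My baseline will be 1 mL of protein at 3 mg/mL in PBS, receiving 4 mL ethanol at 1 mL/min and 600 rpm. After 15 minutes at 15,000 × g, I will sonicate the pellet into 1 mL PBS. Next come 5 mM DTSSP for an hour at 4 °C, 30 mM Tris for 15 minutes, and a wash. Around 200 nm seems a reasonable hope.

The evidence covers just one protein and one crosslinker, so I will screen several early doses against that baseline in replicate. Ethanol gets only one lower and one higher ratio, as I expect little effect away from the precipitation threshold. I also need recovery measurements to catch dissolving cores, micrographs to spot clumping, and a reducing gel to show that monomers are released.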